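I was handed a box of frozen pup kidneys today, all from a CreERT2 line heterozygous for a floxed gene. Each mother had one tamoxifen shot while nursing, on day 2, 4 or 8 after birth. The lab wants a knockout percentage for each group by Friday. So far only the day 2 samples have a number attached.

I can't extrapolate from day 2, because measured deletion may drop far faster than the pups grow. The evidence is slim, so I'll measure this locus in every group. Percent deletion is 200 × (1 − R/R0), with R the copy ratio inside versus outside the floxed segment and R0 the wild-type ratio. Leftover excised circles could make that read low, so each age also gets a calibrated recombined-junction assay. For day 8, I'll budget for 1% or less and combine droplet PCR wells until I have 100 junction positives.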